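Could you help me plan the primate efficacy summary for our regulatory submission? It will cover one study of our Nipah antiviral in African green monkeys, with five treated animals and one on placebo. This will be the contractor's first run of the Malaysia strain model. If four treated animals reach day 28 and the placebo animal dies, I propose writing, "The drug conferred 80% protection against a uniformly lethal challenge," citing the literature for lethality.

That sentence would credit the drug with animals that might have lived anyway. Some untreated African green monkeys survive this challenge, and your citation may rest on one comparable animal. One placebo death is itself compatible with untreated survival as high as 95%.

Give the counts for both arms, state that untreated survival occurs in this model, and describe efficacy as not yet established. Delete "80% protection" and "uniformly lethal," and propose a confirmatory comparison with a concurrent placebo group, powered on the assumption that some of its animals survive.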